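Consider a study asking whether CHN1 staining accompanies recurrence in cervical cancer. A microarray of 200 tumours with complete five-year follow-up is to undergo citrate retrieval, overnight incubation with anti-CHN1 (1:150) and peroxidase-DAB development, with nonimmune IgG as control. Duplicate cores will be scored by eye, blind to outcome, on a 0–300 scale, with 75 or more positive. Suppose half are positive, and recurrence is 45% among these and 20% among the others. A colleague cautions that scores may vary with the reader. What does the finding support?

The scores are assigned blind to outcome, which determines what reader variation can do. Two readers might well put the same tumour at 65 and 85, on opposite sides of the cutoff. To manufacture an association, however, they would have to push recurrent tumours upward more often than the rest, and they do not know which those are. Errors unrelated to outcome mix the groups and tend to shrink the difference. A consistently strict or generous reader shifts the threshold for everyone, changing the proportion called positive without favouring recurrent cases.

Here there are 45 recurrences among 100 positive tumours and 20 among 100 negative ones. That is a gap of 25 percentage points and a relative risk of 2.25, with a 95% confidence interval of roughly 1.4 to 3.5. Disagreement over borderline cores is not a plausible source of such a gap.

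The finding supports an association between CHN1 staining and recurrence: in this cohort, positive tumours recurred a little more than twice as often within five years.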